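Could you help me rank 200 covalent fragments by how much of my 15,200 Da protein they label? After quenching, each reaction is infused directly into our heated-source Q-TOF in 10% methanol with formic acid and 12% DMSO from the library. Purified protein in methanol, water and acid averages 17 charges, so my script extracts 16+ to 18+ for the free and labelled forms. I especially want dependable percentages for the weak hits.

Most people would reuse those windows, or move them to higher charge because DMSO accumulates in evaporating droplets. Yet 5–15% DMSO can lower charge even on acid-unfolded protein. Your script could then sample the envelope's faint edge, losing weak adducts in noise.

Settle the windows before ranking. Multiplying 17 by 0.85–0.9 predicts an average near 15. Reports differ between labs, so check by recording the full envelope of a vehicle control containing 12% DMSO with your final source settings.

Select the three adjacent states with the largest summed intensity. They should include the tallest peak, and moving them one charge either way should not raise the sum. Convert with m/z = M/z + 1.007. If 14+ to 16+ wins, the free protein appears at 1086.7, 1014.3 and 951.0. Add each fragment's adduct mass to M for its labelled windows.

Confirm on a strong hit that these states also cover the labelled form. Then rank by 100 × labelled/(labelled + free), using summed intensities and assuming similar response for both forms.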